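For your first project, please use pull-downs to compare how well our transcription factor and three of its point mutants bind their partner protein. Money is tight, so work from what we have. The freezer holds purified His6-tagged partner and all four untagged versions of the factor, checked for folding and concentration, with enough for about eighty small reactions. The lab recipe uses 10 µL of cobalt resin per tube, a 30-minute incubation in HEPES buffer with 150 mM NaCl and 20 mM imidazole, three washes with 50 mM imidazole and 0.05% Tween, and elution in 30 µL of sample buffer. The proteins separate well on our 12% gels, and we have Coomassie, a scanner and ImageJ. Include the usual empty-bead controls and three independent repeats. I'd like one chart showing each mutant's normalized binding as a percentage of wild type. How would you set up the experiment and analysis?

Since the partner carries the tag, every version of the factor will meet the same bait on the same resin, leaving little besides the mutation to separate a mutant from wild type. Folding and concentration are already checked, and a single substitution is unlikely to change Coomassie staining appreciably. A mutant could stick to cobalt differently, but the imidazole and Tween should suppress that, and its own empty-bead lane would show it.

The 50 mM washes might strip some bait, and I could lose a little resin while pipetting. Pipetting losses should be random, but would bait wash off equally with and without factor bound? That cannot be settled on paper. It has been found experimentally that a binding protein can improve bait retention while a defective mutant does not, though the evidence is thin and the cause unknown. Dividing by recovered bait would then give wild type the larger denominator and make the mutants look healthier than they are.

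I'll add a partner-only tube to each repeat to see whether this pair behaves that way. With four pull-downs and four empty-bead controls, three independent repeats need 27 reactions. I'll follow the lab recipe with a fixed few micrograms of partner and roughly equimolar factor, loading the same fraction of each eluate. In ImageJ, I'll subtract the matching empty-bead signal and divide each mutant's factor band by that gel's corrected wild-type factor band. I'll chart those percentages with their means and standard deviations, and list partner recovery beside its partner-only value.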